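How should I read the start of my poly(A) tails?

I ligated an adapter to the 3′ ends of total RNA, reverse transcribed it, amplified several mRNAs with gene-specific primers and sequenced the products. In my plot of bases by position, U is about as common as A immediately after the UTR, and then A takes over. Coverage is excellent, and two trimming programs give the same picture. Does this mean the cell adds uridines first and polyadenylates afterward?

You can't tell yet. Ligation-PCR amplicons can show that pattern when other methods find little uridine there, and the gap can be around tenfold. Every read inherits the biases of its library, so neither depth nor a second trimmer rules this out.

What matters most is a different preparation. Make ribodepleted RNA-seq libraries from the same material, without adapter-anchored, gene-specific PCR. Collect reads crossing from UTR into tail, and check the boundary against the genome. For each transcript and position, divide the U count by the number of tails reaching that position. A few dozen junction reads will separate about half from a few percent. Sanger clones of your amplicons won't do, because they went through the same ligation and PCR.

Report counts for both methods, and ask separately whether they agree on the presence, frequency and location of U. If the enrichment holds, look for U followed by A within single reads before proposing an order. Otherwise, call it a possibly technical amplicon observation and offer no mechanism. The discrepancy is unexplained and thinly documented, so there is no correction factor, and your uridines could still be real.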